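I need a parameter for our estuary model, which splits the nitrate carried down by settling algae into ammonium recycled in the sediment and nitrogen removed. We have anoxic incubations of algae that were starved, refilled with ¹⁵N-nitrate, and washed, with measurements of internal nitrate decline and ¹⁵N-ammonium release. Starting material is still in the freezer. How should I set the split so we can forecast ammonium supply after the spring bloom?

The customary choice is labeled ammonium divided by nitrate lost, with the rest called removal, but that books unlabeled ammonium as nitrogen leaving your estuary. Refilled algae may still hold roughly half old nitrate, which would halve your forecast of their ammonium release.

First extract the frozen starting material and measure f, the ratio of ¹⁵N-nitrate to all stored nitrate. Provided no later uptake changed f, set the recycled share to excess ¹⁵N-ammonium produced / (f × internal nitrate decline). Carry the uncertainty in f into the forecast, and require measured gas production before calling any remainder removal.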